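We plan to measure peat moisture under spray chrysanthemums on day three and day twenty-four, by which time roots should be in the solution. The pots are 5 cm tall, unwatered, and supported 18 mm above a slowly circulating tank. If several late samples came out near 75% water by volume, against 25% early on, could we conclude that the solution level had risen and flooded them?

No, because by then something else will span that distance. Damp strands gather into bundles, and water climbs the tiny channels inside them while the reservoir stays exactly where it was. Your roots can form such strands, so you could end up hunting a plumbing fault and discarding valid samples.

Three chrysanthemum roots clinging together can suffice to keep a pot above 70% across your gap. Dry peat before they cross, followed by very wet peat in some pots, needs no flood.

Before removing samples, record the gap and note whether roots are absent from the solution, separate, or in a continuous wet bundle. Report moisture for those groups individually. Then split the bundles beneath a few remaining pots. If roots are the route, these should dry while their undisturbed neighbours stay wet.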